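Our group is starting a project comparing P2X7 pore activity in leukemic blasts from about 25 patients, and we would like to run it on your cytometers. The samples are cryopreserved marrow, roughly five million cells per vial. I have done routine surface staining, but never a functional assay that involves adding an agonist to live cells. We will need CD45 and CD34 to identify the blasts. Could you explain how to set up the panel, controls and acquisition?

I would measure ATP-induced YO-PRO-1 uptake over time, piloting on spare samples first.

1. Thaw into warm medium with DNase I, wash, and rest for one to two hours at 37°C.
2. Stain with CD45 APC-H7, CD34 APC and a violet fixable viability dye, leaving the FITC channel for YO-PRO-1. Avoid PI and DAPI, which can enter through P2X7. Check diagnostic phenotypes, since CD34-negative blasts need another marker, such as CD117, CD33 or CD19.
3. Resuspend about 300,000 cells per tube in 0.5 mL HEPES-buffered KCl with glucose and 0.1% BSA. Omit calcium and magnesium, which inhibit P2X7.
4. For each patient, run vehicle, ATP, and ATP after 15 minutes with 10 µM A-438079, ideally in duplicate. Include compensation controls, a CD34 fluorescence-minus-one tube, and one responsive donor's frozen PBMCs in every batch.
5. Add 1 µM YO-PRO-1, record 30 to 60 seconds at 37°C, add 1 mM pH-neutralized ATP, mix, and record for five to ten minutes.
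6. Gate live, single, CD45-dim CD34-positive blasts, allowing for ATP-induced scatter changes. Report vehicle-subtracted uptake slope and percentage positive.

If the cytometer can't keep tubes warm, use staggered ten-minute water bath incubations, stop with cold buffer containing 10 mM magnesium chloride, and read promptly. Keep thaw-to-assay times consistent and record viability, because poor recovery can masquerade as a patient difference.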